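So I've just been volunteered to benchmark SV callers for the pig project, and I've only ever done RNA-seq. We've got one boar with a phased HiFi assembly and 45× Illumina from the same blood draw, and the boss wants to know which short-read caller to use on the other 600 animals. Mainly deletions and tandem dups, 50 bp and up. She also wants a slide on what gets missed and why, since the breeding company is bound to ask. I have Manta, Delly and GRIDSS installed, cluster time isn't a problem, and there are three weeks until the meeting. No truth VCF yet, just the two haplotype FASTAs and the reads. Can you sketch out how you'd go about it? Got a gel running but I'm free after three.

I'd build a truth set from the assembly, score all three callers against it, and choose at the coverage the other 600 will have.

In week one, run dipcall on the two haplotypes against your cohort's reference, probably Sscrofa11.1, to get a VCF and confident-region BED. Keep autosomal SVs of at least 50 bp and inspect a few dozen in IGV. Tandem duplications will appear as insertions, so label those whose sequence matches the adjacent reference. Meanwhile, align the Illumina reads with BWA-MEM, mark duplicates and run the callers on defaults. GRIDSS reports breakends, which need converting to deletions and duplications.

In week two, score PASS calls with Truvari bench inside the BED. Start with 500 bp breakpoint distance, 70% size similarity, --pctseq 0 and --dup-to-ins, without which correct duplications count as false positives. Report precision and recall by type and size, then repeat at cohort depth, recording runtime.

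In week three, make the slide by sorting misses into tandem repeats, segmental duplications, poor local coverage, filtered calls and unexplained. Inspect about thirty before assigning causes, since overlapping a repeat doesn't prove it caused the miss. For isolated, cleanly assembled variants, extract the boar's allele with 2 kb flanks and calculate the fraction of read-length junction windows that align better once the variant is added to the reference. Then map the Illumina reads to those alleles and count error-free crossings, using detected variants as your baseline. A fraction below 0.3 means an uninformative junction, while 0.5 or more with under about five reads suggests poor sequencing. The latter is common for human duplications, but pigs may differ, so report both by SV type.

If results are close, I'd take Manta for speed. Delly is attractive for its built-in cohort genotyping, and GRIDSS if better precision justifies the compute. One boar won't settle differences of a few percent.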